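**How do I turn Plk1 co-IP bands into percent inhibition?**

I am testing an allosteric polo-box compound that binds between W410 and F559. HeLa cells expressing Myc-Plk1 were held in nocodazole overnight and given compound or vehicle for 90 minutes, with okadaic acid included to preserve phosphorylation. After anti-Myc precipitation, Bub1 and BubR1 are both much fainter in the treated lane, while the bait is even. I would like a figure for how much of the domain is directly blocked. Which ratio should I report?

**Accepted answer**

Report a ratio based on phospho-PBIP1 (CENP-U), backed by a bait that your compound cannot inhibit.

Both of your current partners need docking phosphates supplied by Cdk1. Those sites can dwindle when Plk1 is inhibited, most likely through weakened positive feedback from Plk1 to Cdk1. Neither nocodazole nor okadaic acid reliably prevents this, and it can cost a third to more than half of the recovery. If it costs half, a real 50% block leaves a quarter of the band, and you would report 75%.

PBIP1 gets its docking phosphate from Plk1 itself. Rerun your samples on a gel that resolves its mobility shift, with an antibody that sees the phosphorylated species. Measure the upper band, since that is what co-precipitates:

R = (upper band − background) / precipitated Myc-Plk1

F = R(compound) / R(vehicle)

Apparent percent inhibition = 100 × (1 − F)

Next, measure the upper and lower PBIP1 bands individually in the input. Polo-box ligands can change Plk1 kinase activity, so self-priming could suffer too. If the upper band drops, cut the time or concentration, even if total PBIP1 is unchanged.

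Then repeat with Myc-Plk1 F559D, which suits your pocket and gives up a little under twofold in peptide affinity. First verify in vitro that it still binds phosphopeptide and resists your molecule. A binding-dead mutant is no substitute, as it has no partners to lose.

You want F to fall on wild type and remain around 1 on F559D. If a fully resistant bait also loses signal, that loss is indirect or off-target. You can allow for it with 1 − F(wild type) / F(F559D), an unvalidated estimate that presumes the same proportional indirect loss in each line. The input check remains necessary because F559D can maintain PBIP1 priming itself.

Evidence for all this is limited and varies between labs. See whether your own Bub1 and BubR1 bands also fade on F559D.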